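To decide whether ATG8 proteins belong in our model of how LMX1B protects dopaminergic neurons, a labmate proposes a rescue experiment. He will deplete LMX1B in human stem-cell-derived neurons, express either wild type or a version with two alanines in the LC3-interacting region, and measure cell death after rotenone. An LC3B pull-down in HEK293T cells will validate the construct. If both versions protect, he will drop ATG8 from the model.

This plan could discard ATG8 without having tested it. Overexpressed double-alanine LMX1B binds less LC3B and GABARAP-L2, but its binding to the remaining four paralogs hardly changes, and it protects against rotenone about normally.

He should add a deletion of −1 through +8, where 0 is the core aromatic residue. In LMX1B this substantially weakens all six interactions, preserves nuclear localization and turnover, and fails to protect. The functional difference between the mutants holds in HEK293T cells and in neurons from one stem cell line at minimum.

Before differentiating his own line, he should pull down wild type and both mutants with all six GFP-tagged paralogs and GFP alone. Repeated blots should include 5% inputs and p62, with signals normalized to input and bait.

Lost binding is the likely reason the deletion fails. Normal abundance, localization and DNA binding would support that reading without excluding direct harm to transcriptional activation. I recommend keeping ATG8 in the working model and running the rescue with all three constructs once the panel is done.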